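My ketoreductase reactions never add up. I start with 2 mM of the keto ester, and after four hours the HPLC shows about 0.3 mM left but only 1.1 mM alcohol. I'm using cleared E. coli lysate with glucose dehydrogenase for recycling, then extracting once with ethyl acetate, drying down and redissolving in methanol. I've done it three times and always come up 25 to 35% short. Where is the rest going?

My best bet is evaporation during drying, especially if your ester is small. In order of likelihood:

1. Substrate and product evaporate. Skip drying by quenching with two volumes of acetonitrile, spinning and injecting the supernatant.
2. One extraction leaves polar alcohol behind. Saturate with NaCl and extract three times.
3. Lysate esterases make acids that stay aqueous. Use less lysate, shorten the reaction or purify the enzyme.

To distinguish these, spike 2 mM of each standard separately into buffer and compare direct injection with your usual workup, checking the aqueous layer too. Also incubate each for four hours with empty-vector lysate and quench directly, where a shortfall suggests hydrolysis.

Calibrate each compound separately, since the alcohol may absorb much less UV, and add an internal standard at the quench.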